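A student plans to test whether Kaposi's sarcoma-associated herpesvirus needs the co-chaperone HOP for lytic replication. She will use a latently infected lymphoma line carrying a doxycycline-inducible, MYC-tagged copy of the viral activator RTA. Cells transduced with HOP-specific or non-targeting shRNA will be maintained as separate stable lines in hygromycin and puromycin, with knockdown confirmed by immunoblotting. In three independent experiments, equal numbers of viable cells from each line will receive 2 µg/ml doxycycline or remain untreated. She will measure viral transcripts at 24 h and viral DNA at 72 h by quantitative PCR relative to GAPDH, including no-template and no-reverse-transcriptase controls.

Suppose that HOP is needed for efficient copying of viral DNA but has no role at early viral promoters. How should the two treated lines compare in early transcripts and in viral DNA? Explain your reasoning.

Let's draw the order of events. Doxycycline induces RTA, RTA activates early promoters, and early proteins copy the viral DNA. We have placed HOP at that last step.

Could the two lines simply make different amounts of RTA? A substantial shortfall would lower both early transcripts and DNA. But both lines inherit the same inducible cassette, remain under the same selection and receive a generous dose of doxycycline, so we have little reason to expect one. Comparable early transcripts would themselves argue against it, and a MYC blot would settle any doubt.

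We should also ask whether replication feeds back on transcription. Copying may have begun by 24 h, giving control cells extra templates. That could modestly favour their early transcripts, but most DNA accumulation comes later, and it is the late genes that depend strongly on replication.

So we expect early transcripts to be strongly induced to roughly similar levels in both treated lines. By 72 h, viral DNA relative to GAPDH should be clearly lower in the HOP knockdown, though probably still above its untreated baseline because some HOP remains. That pattern places the defect after early gene activation.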